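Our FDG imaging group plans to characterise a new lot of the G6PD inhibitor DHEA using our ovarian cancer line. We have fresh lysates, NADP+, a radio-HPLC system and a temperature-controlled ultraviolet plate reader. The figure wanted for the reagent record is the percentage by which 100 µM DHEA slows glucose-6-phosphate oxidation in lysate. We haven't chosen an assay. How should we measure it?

DHEA in an FDG laboratory brings to mind the risk of transferring an inhibitor's effect between substrates. In cells it can increase FDG uptake and oxidised products, although G6PD knockdown reduces those products and H6PD knockdown barely does. Experience elsewhere is mixed, so a claim about FDG would need checking with the fluorinated substrate and separate knockdowns.

That trap requires a jump from the reaction assayed to some other reaction. You want glucose-6-phosphate oxidation in lysate and can measure precisely that, so the ordinary absorbance assay is right.

Start with 30 mM glucose-6-phosphate and 0.6 mM NADP+, with equal lysate protein and either DHEA or matched vehicle. Follow absorbance at 340 nm, subtract the no-substrate blank, and report the percentage reduction in initial slope along with the assay conditions.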